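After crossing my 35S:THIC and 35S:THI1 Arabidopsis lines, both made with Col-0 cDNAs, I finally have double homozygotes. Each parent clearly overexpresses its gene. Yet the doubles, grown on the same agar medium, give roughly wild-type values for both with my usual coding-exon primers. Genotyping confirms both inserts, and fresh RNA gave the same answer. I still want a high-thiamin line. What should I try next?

Most people would first blame silencing between the two 35S cassettes and rebuild with different promoters. However, you may already have the line you want. Your primers see resident and inserted copies alike, and combining the transgenes appears to suppress the resident ones. A riboswitch explains this for THIC, while THI1 has none and its decline is unexplained. Free thiamin can thus exceed ten times normal behind unremarkable totals.

Grow the doubles, both parents, and Col-0, then harvest together and split each plate's tissue. For RNA, place a primer in a transcribed stretch exclusive to each cassette. Col-0 should be blank, so use a weak proven overexpressor as calibrator. Suppression is not firmly established, but an untranslated region exclusive to each resident gene will let you test it.

For metabolites, resolve thiamin and its mono- and pyrophosphate by LC–MS/MS. Add them in moles for total B1, verifying against a phosphatase-treated half. Expect that total to move far less than free thiamin.

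Pursue silencing only if cassette transcripts are missing and the metabolites look like Col-0.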